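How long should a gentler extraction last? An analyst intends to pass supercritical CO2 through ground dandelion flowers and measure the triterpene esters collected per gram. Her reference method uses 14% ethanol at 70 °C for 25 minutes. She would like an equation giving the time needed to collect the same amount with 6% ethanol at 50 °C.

Let A be the amount accessible under a given condition on a practical timescale. As a first model to try, suppose that solvent removes what remains at a rate proportional to that remainder:

dY/dt = k(A − Y), so Y(t) = A[1 − exp(−kt)].

Reaching a target yield T then takes t = −ln(1 − T/A)/k, which has a solution only when A exceeds T.

Simply scaling up the time assumes that both conditions share A. Yet less ethanol or cooling lowers the plateau for marigold faradiol esters, so she cannot assume a shared value for dandelion. Other weak extractions nearly catch up, and findings differ between labs, so each condition needs its own measured curve.

She should collect timed fractions for 50 minutes under both conditions, assay them against standards, and fit A and k separately to each cumulative curve. Re-extracting the residue under the reference conditions tests a low plateau.

She should adopt the gentler run only if its measured curve approaches T at an acceptable cost in time and solvent, and otherwise retain 14% ethanol at 70 °C.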